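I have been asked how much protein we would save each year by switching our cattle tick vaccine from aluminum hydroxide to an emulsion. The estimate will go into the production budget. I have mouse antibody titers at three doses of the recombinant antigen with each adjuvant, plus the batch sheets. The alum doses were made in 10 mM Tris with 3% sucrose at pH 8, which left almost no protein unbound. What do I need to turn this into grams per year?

Ordinarily I would compare the doses giving equal titers, but that could exaggerate the savings. This alum has almost no salt, and such preparations can immunize poorly despite binding everything. The dose penalty might be tenfold, although the evidence is thin, so I cannot use that as a correction factor. I will request a repeat that adds alum with 140 mM final NaCl, holding pH and aluminum constant and rechecking adsorption. Whichever alum raises better responses across the three doses becomes my baseline. Until then, I will mark the savings as provisional.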